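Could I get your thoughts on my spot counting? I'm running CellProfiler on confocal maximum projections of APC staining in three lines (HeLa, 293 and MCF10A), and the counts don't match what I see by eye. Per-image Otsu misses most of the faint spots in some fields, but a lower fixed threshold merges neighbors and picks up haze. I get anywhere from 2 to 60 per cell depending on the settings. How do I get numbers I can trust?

I would enhance the spots before thresholding, then apply one fixed threshold across the experiment. Otsu does poorly when spots occupy few pixels, so its cutoff shifts with each field's contents. Lowering the threshold on raw images then admits haze, which maximum projection makes worse.

In 293 cells, the resident adenoviral protein E1B-55k can gather APC into a bright perinuclear aggregate, raising Otsu's cutoff. Its prominence varies between labs, so check yours by co-staining E1B-55k. Segment that signal, fill holes (it forms a shell), and mask those bodies before setting the threshold, reporting them separately. Masking cannot restore sequestered APC, so confirm any difference unique to 293 by E1B-55k knockdown.

Start with EnhanceOrSuppressFeatures, choosing Speckles and a feature size slightly larger than a typical spot. In IdentifyPrimaryObjects, use a manual threshold on that image, declump by intensity, and set smoothing and minimum peak separation yourself. At 100 nm per pixel, try a feature size of 8 to 10 pixels, object diameters of 3 to 12, smoothing of 1 to 2 and separation of 3 to 4. Assign spots to cells with RelateObjects, and measure intensities on the original image.

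Choose a threshold that leaves very few spots in APC knockdown or knockout cells stained and imaged identically. This matters because several APC antibodies give convincing nonspecific staining, which a secondary-only control will not reveal.

Next, mark spots by hand in about 20 cells per line, blinded and ideally with a second counter. Tune on half and check missed and false spots on the rest, aiming for agreement about as good as that between two people. Then lock the settings and rerun with the threshold 20% higher and lower. Counts will move, but a trustworthy difference between lines should persist, and repeat across three independent experiments.

If spots still merge, inspect the stacks. Rounder 293 cells superimpose more cytoplasm in projection than well-spread cells, and spots that separate in z need 3D detection, such as TrackMate's LoG detector in Fiji. APC also forms real clusters at cell protrusions, which are better reported as area and integrated intensity than split into arbitrary spots. Since your lines differ in size, report counts per cell area as well as per cell.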